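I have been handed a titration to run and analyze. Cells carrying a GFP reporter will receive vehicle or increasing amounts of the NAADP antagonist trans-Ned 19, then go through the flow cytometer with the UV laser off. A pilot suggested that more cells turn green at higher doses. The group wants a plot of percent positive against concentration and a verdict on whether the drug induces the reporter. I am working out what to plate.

The GFP detector records any light in its band, and trans-Ned 19 can contribute some even without UV excitation. If I gate on vehicle, drug-loaded negative cells may cross the line, producing a false dose response that repeats in every replicate.

So I need GFP-negative cells at every concentration, including vehicle, stimulated, incubated, washed and acquired like the reporters. I will place each cutoff at the 99.5th percentile of those cells and use it only for reporters given the same dose. For intensities, I will subtract the matching negative median on a linear scale.

As a check, I will find f, the fraction of treated negatives above the vehicle gate. Provided true positives clear that gate, (observed − f)/(1 − f) should roughly match my new frequencies, where observed is the vehicle-gated reporter fraction.

The evidence for this background comes from one laboratory, so I must measure its size here. If my negatives never shift, one gate will do. Until I know, the pilot is unresolved.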